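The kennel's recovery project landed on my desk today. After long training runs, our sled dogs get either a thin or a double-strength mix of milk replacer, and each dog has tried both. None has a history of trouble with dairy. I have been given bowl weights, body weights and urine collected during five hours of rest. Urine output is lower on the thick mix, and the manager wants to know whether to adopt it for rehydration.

I can't tell yet where the missing urine went. The thick mix delivers more lactose to a gut that has just been through hard exercise. Any sugar left unabsorbed will hold water in the bowel, and intake minus urine will credit that water to the dog even after it has been passed. A clean dairy history doesn't exclude this. Using each dog as its own control won't remove it either, because the loss follows the mix.

So my priority is a repeat with faeces collected on both mixes.

First, I'll work out water intake as mix consumed minus solids, plus water from food and other bowls. I'll note lactose content and carbohydrate per kilogram.

Next, I'll collect faeces separately from urine, weigh them promptly, score consistency and dry samples for their water fraction.

I'll log gut signs and, if the dogs accept a mask, breath hydrogen at baseline and half-hourly for at least four hours, after a day of food low in fermentable carbohydrate. A rise above 10–20 ppm suggests malabsorption in people, but that threshold may not transfer, and hydrogen doesn't measure water loss. Handlers should report overnight diarrhoea too.

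Then I'll calculate retained water = water consumed − urine − (faecal mass × water fraction) − evaporative losses, which here are mostly from panting. For undried loose samples I'll try 0.75 to 0.90, leaving the ranking unresolved if it changes.

I'll plot every dog's paired difference, with zero loss for no defecation, since a couple of dogs with diarrhoea could drive the mean.

Finally, I'll cross-check against body weight, plasma osmolality and plasma volume, remembering that the scale includes fluid sitting in the gut.

For now, I'll ask what the handlers saw and label the existing figures upper bounds. Extra faecal water equal to the urine saving would erase the benefit. The human evidence is thin, so only our own collections can tell me which mix suits these dogs.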